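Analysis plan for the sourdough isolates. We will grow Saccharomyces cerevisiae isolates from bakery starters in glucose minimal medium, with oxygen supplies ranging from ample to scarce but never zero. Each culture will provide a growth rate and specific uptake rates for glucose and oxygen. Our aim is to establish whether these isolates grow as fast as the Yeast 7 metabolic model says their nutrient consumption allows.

The usual approach would be to constrain both uptakes, maximize growth and fit ATP maintenance. However, Yeast 7 inflates growth at high glucose-to-oxygen ratios through a loop involving unsupported mitochondrial aspartate transport, which would make our isolates look inefficient. We will therefore also set the bounds of that reaction, r_1117, to (0, 0) throughout, comparing residuals against the ratio before and after. If overprediction persists only at high ratios, we will minimize total absolute flux at optimal growth, trace surviving loops and block unsupported reactions individually. Maintenance will be fitted only afterward.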